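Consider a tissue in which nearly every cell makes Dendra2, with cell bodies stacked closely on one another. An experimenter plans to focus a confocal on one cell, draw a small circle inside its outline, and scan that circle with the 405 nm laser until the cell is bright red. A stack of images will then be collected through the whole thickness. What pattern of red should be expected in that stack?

The beam crosses the layers above and below the circle, and 405 nm light can convert Dendra2 there. Those layers contain expressing cells, so expect possible red neighbors, with misleading red processes.

Isolating one cell therefore requires a thinner converted zone. Simultaneous 473 nm (2–4 µW) and 635 nm (1–2 mW) light, through a 60x NA 1.30 silicone objective, gives about a third the thickness in shallow gel, widening with depth. It can isolate a larval zebrafish spinal neuron. Compare side views from both methods in your tissue at equal, unsaturated red brightness, and switch if only the paired beams spare the neighbors.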